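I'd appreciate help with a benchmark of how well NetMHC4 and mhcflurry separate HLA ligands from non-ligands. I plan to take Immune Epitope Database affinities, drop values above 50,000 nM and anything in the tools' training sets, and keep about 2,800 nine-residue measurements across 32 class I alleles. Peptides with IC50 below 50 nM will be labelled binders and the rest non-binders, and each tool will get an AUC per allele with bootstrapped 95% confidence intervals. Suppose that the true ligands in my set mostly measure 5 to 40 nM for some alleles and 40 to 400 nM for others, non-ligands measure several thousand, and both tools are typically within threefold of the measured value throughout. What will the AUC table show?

AUC is the probability that a labelled binder is ranked above a labelled non-binder, so it depends on what your labels separate. For alleles whose ligands measure 5 to 40 nM, the cutoff divides ligands from peptides roughly a hundredfold or more weaker. Threefold errors will rarely reverse that order.

For the 40 to 400 nM alleles, most true ligands become non-binders. The tools must then rank a 45 nM ligand above, say, an 80 nM ligand, which is beyond their precision.

Your table will therefore show AUCs near 1 for the tight-binding alleles and lower values for the others, with wide intervals because few positives remain. As a rough illustration, if half the negatives are really ligands and those comparisons are ranked correctly 75% of the time, AUC falls to about 0.88. Alleles with nothing below 50 nM will have no AUC.

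That pattern comes from the labelling, since both tools separate real ligands well throughout. Use allele-specific cutoffs, or 500 nM, which falls in the gap for both groups here.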